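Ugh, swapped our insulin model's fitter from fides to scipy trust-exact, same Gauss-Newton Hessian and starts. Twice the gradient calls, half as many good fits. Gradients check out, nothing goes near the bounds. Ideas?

My first suspect is the step solver. By default, fides solves the trust-region problem in a two-dimensional subspace built from the gradient and Newton directions, while trust-exact solves it almost exactly in the full space. Gauss-Newton Hessians for signaling models are approximate and usually close to singular, and the exact step probably follows their errors further, running along flat directions where the quadratic model is poor. That means mediocre or rejected steps, a radius that won't grow and stalled starts.

The subspace doesn't win on every model, so test it by rerunning about 50 of the same starts (more if good fits are rare) in fides with its subspace option set to full. If good fits per gradient call fall to scipy's level, you have your answer, and I'd go back to the default fides setup. If you need scipy, try least_squares with method='trf', your weighted residuals and their Jacobian. With bounds and tr_solver='lsmr', it also takes two-dimensional steps, but can still find fewer good fits, so compare on the same starts. If your objective isn't a sum of squares, try trust-ncg, whose truncated steps tend to avoid the flat directions.

Next comes scaling. With finite bounds, fides scales steps by the distance to them even when they're far away, so the two trust regions differ in size and shape. Test that by running fides with infinite bounds. If it matters, make sure scipy sees log parameters, and lower max_trust_radius from 1000 to about 2, starting from a radius of 0.5.

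The stopping rules also differ. Fides can stop when the objective stops changing, whereas trust-exact tests the gradient norm, which integration noise may keep above gtol. If the extra calls come after the objective has flattened, add a callback that stops once several accepted steps improve it by less than about 1e-6. That would explain the cost, though not the lost fits.

While you're there, check whether your counter includes calls made for the Hessian. Fides gets the value, gradient and Hessian together, but scipy requests the Hessian separately, so an uncached wrapper can integrate the sensitivities twice per point. Caching on the parameter vector could remove your factor of two by itself.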